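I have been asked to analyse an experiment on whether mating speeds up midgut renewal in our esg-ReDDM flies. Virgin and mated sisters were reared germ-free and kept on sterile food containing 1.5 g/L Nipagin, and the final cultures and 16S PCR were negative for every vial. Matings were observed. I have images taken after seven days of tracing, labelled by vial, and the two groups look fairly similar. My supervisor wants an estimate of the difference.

My first question is whether the virgins make a fair baseline. With ordinary flies, their food can grow a microbial slime despite preservative, probably because no larvae churn it. That stimulates gut stem cells in the controls and can hide a mating response. I would then want the slime suppressed in both groups before believing a null.

These flies, however, were germ-free to the end. There were no microbes to form a film, so I have no reason to raise the Nipagin or ask for a repeat on different food. I can analyse the images as usual.

I will score them blind, calculate the fraction of enterocytes that are new in each gut, and average within vials. Then I will divide the mean of the mated vials by the mean of the virgin vials and calculate a 95% confidence interval, with vials as replicates. The absolute values will go beside the ratio. If the interval excludes a meaningful change, I can report no appreciable effect under these germ-free conditions. If it spans both no change and a meaningful one, the question stays open.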